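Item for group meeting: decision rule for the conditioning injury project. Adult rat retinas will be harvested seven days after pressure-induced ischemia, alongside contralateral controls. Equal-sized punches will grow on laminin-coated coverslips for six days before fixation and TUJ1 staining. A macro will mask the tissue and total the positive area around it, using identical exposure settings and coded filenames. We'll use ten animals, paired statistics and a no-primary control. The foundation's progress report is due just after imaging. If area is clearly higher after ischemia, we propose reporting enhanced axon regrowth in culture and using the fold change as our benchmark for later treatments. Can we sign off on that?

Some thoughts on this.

The claim concerns axons regrowing from retinal ganglion cells, but the macro records everything TUJ1-positive outside the punch. Coded files and fixed exposures limit observer and imaging bias, while pairing handles much of the variation between animals. Any effect of the injury on the contralateral eye would probably shrink the difference. Ischemia also kills ganglion cells, which would tend to reduce axon output, so neither factor readily explains a false increase.

That leaves the assumption that the stained material is axonal in both groups. Within intact retina, TUJ1 is a good ganglion cell marker. Around an injured explant after six days on laminin, it is less secure. Ischemia activates Müller glia and other nonneuronal cells, which may then migrate out more readily, and class III beta-tubulin can be expressed by reactive or cultured nonneuronal cells. A few broad, flattened cells can contribute as much area as many thin axons, and elongated glial processes can resemble neurites.

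This error would follow the treatment, so it could appear consistently across all ten animals. The no-primary control would remain clean, since the antibody would be binding its real target, and masking the punch would not exclude cells that had left it. A genuine conditioning effect is plausible, but total area cannot separate it from increased cell migration. The risk is substantial, though its size in these cultures is unknown, and an inflated benchmark would distort every later treatment comparison.

The rule should not be signed off as written. Add a nuclear stain and a glial marker such as GFAP or vimentin to the planned staining, then base the result on the length or number of thin TUJ1-positive, glial-marker-negative fibers traceable to the explant. If that measure rises, report enhanced regrowth and use its fold change. If only total area is available by the deadline, report increased TUJ1-positive outgrowth of unconfirmed identity.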